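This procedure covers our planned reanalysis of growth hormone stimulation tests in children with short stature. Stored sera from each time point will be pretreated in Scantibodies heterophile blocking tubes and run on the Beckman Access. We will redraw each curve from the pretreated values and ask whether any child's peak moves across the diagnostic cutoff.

1. Check the tubes before redrawing any curve. They falsely raise Beckman DxI 800 luteinizing hormone results in some children's sera, occasionally tenfold or more. Growth hormone on the Access might be vulnerable too, and a false peak could conceal a deficiency.
2. Split 12 to 15 leftover low-concentration sera, including clinically unremarkable ones. Hold one aliquot for an hour in a blocking tube and the other for an hour in a plain tube, then assay both. One control could easily miss an effect that spares most sera.
3. Repeat any pair showing a doubling. If even one serum repeatably doubles only with blocker, stop treating blocked values as corrected and use a second platform.
4. Even after a clean check, withhold any patient result that rises. Measure its untreated and treated aliquots on the Access and on a platform of different design.
5. Compare each time point individually, allowing for the usual method offset, since averages hide isolated errors. Exclude from the curve every blocked value that has risen well above the second platform's readings.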